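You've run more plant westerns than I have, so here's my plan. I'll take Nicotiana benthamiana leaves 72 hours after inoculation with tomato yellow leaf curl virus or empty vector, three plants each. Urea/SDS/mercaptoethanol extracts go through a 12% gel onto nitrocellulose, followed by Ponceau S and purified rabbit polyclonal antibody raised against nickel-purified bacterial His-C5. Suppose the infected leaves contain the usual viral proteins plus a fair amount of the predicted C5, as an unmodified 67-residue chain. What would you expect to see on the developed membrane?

An unmodified 67-residue chain is roughly 7–8 kDa, and urea, SDS and mercaptoethanol should leave it monomeric. On a 12% Tris-glycine gel, that puts it at or just behind the dye front. It could be lost if you run the front off or transfer for too long, particularly onto 0.45 µm nitrocellulose. With a fair amount present and the front retained, though, partial loss should weaken the signal without erasing it.

The lanes also differ by more than C5. Infected leaves contain other viral proteins and induced host proteins, so cross-reaction with either would not cancel against the empty-vector control, and equal Ponceau staining would not expose it. Antibodies against the His tag or bacterial contaminants could contribute such bands. To pass for C5, however, the protein would have to be recognised well, depend on infection and run near the front. The six usual viral proteins span roughly 11–41 kDa, and most familiar defence proteins are about 14 kDa or larger. C4, V2 or a small host protein could run close by, but nothing here suggests that they share epitopes with C5. Extra bands higher up are more plausible than a convincing mimic.

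I would expect a low band, consistent with roughly 7–8 kDa and at or near the dye front, in all three infected samples and absent from the three controls. Ponceau should show the Rubisco large subunit near 55 kDa in every lane. Keep the front on the gel and use a short transfer onto 0.2 µm membrane. This gel will not size C5 accurately, so use Tris-Tricine if you need that, and don't assign a substantially higher band to C5 merely because it appears only with infection.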